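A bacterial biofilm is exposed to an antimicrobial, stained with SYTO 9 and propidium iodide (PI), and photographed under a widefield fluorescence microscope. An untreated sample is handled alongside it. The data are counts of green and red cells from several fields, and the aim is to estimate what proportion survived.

These colours arise from nucleic acid binding, but SYTO 9 also binds the cell perimeter, where PI does not displace it. Damaged cells that have apparently lost their nucleic acids therefore become PI-negative green rings, which widefield optics blur into dots. Green thus equals intact plus hollow. Unless extracellular PI staining is substantial, report green/(green + red) as a ceiling on survival and the red fraction as a floor on damage. Evidence varies between laboratories, so inspect your green cells at higher resolution and count any rings as damaged.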